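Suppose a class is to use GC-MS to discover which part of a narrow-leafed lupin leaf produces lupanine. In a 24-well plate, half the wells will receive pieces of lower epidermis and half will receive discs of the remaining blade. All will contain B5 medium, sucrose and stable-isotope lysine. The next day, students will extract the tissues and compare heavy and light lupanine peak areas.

**Question 1. Would an absent heavy peak in the epidermal pieces rule them out as the source?**

No. Isolated lower epidermis retains hardly any of its alkaloids after six hours in B5 feeding medium. This is known from one high-alkaloid cultivar, and the class should plan for it. The loss occurs before extraction, so the choice of instrument cannot repair it. Its cause is unsettled, and other incubation conditions might work. Heavy lupanine from mesophyll-free pieces would show that they can make it alone, but its absence would leave the question open.

**Question 2. How should the practical be run?**

Keep the leaf whole while it takes up label. Cut leaves from plants four to six weeks old and feed 5 mM ¹³C₆,¹⁵N₂-L-lysine in water through the petioles throughout the experiment. Feed unlabeled lysine to a control set. Collect replicates after 0, 6, 10, 18 and 24 hours, strip the lower epidermis, and freeze strips and remainders separately without delay. The upper epidermis stays with the remainder.

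Measure heavy and light lupanine, and calculate percent labeling as 100 × heavy/(heavy + light). Measure heavy lysine as well, by LC-MS or after derivatization for GC-MS. This feeding method works for lupanine, although an advantage over feeding isolated pieces has not been established.

**Question 3. What would justify naming the epidermis as the source?**

Expect the strips to be ahead in heavy lupanine and percent labeling from roughly 10 hours. Compare heavy lysine between fractions to see whether they simply received more precursor. Even with similar supply, lupanine could have arrived quickly from neighboring cells. Therefore, measure biosynthetic transcripts by qPCR in freshly frozen fractions, and map the label by mass spectrometry imaging at 6 and 10 hours. Name the epidermis when both agree with the time course.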